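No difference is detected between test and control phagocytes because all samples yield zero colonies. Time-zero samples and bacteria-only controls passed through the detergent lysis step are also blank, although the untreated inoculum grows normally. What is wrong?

The lysis step is almost certainly killing your bacteria. The bacteria-only controls are blank without ever meeting a phagocyte, so the experiment says nothing yet about test versus control.

1. The detergent is probably too harsh, too concentrated or left on too long. Remake it, checking the dilution, and try 0.05 to 0.1% Triton X-100 or about 0.1% saponin for five minutes. Dilute and plate immediately. Avoid SDS, and remember that some species are sensitive even to Triton.
2. Something else may be toxic, such as a wrong buffer, azide or antibiotic carried over from a protection step. Use fresh buffer and wash thoroughly before lysis.
3. The bacteria may be lost in handling, through discarded pellets or excessive dilution. Plate undiluted lysate as well as a tenfold series.

To tell these apart, take a known number of bacteria through the procedure in buffer alone, old detergent and fresh detergent at several concentrations. Plate them beside untreated inoculum on the same batch of agar. Growth in buffer but not detergent confirms the first cause, while loss in both points to the others.

Choose the mildest condition that recovers about 90% of the bacteria and still lyses the phagocytes under the microscope. If none does, try cold sterile water with vigorous pipetting, or passage through a fine needle, and validate it the same way before repeating the comparison.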